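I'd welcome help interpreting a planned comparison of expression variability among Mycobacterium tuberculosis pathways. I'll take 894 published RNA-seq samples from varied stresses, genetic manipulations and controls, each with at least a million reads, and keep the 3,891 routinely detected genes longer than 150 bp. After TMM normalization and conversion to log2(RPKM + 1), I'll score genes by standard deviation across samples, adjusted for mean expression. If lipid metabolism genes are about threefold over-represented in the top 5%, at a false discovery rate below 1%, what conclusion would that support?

It would support the conclusion that lipid metabolism genes are disproportionately among the most variably expressed genes of M. tuberculosis across these conditions, compared with genes of similar average expression.

Your top 5% contains about 195 genes. If lipid metabolism makes up roughly 6% of those retained, you would expect about 12 there and be seeing about 35. That is a substantial excess. The depth and length filters limit counting noise, TMM handles differences in library composition, and adjusting for the mean keeps weakly expressed genes from dominating.

Standard deviation is sensitive to extremes, so it is worth asking whether a few unusual samples could lift otherwise stable genes into that group. With 894 samples on a log scale, they have little leverage. As a rough example, five samples each showing a 32-fold change, or five log2 units, add about 5 × 25/894, or 0.14, to the variance. That moves a stable gene's standard deviation from 0.5 to about 0.62, whereas a gene that routinely swings two- to fourfold either way scores around 1 to 2. Such outliers could swap genes near the cutoff, but they are very unlikely to supply some twenty extra genes from one category. Lifting a stable gene to the top would take large shifts in dozens of samples, and a strong response in a subset of conditions is part of the variability you set out to measure.

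You can therefore describe lipid metabolism as enriched for transcriptionally flexible genes, which fits an organism that adjusts its carbon use and cell envelope to its surroundings. The finding concerns variation between bulk samples over the stresses and genetic backgrounds represented in your collection. Looking at which conditions move those genes would be a good route to the regulators involved.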